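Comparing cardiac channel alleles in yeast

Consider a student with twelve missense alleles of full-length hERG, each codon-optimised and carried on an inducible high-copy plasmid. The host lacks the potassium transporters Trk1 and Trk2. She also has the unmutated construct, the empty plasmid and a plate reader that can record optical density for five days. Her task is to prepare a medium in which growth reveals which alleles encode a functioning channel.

The decisive ingredient is KCl, and she should expect to need about 5–10 mM. Recipes with 1 mM or less suit efficient uptake proteins, but would make even unmutated hERG look dead. The probable, though untested, reason is that yeast's very negative membrane potential keeps this channel mostly shut. Selection must therefore sit just below the host's own growth threshold.

To locate it, she pregrows both controls in 100 mM KCl, washes them thoroughly and inoculates at OD 0.05 into inducing medium, buffered to pH 6.0 without potassium. She tests 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl at room temperature. Each growth rate is the slope of ln(blank-corrected OD) against time. She chooses the concentration giving the largest reproducible difference, hERG minus empty vector, while empty vector remains nearly flat.

The alleles are then scored there against both controls and a known inactive allele, with a 100 mM plate to expose toxicity. Laboratories have had mixed success with hERG rescue, so this local check is essential.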